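Dozens of colony picks can all give one type even when the sample holds other abundant types. This happens with Campylobacter from chicken caeca plated on mCCDA, even without enrichment. The picks recover at least one of the abundant types, but the only type picked can make up just a fifth of the reads from direct sequencing. Trusting identical picks can therefore make you overlook mixed colonisation and name the wrong dominant type. Be alert whenever you use colonies to infer the composition of a sample that could hold several types. Failure to grow is not the main cause, because the plate holds types that the picks miss. Some types possibly grow more efficiently on agar, although PCR bias could also explain part of the gap.

1. Deep-sequence a typing marker directly from the sample, here the porA short variable region. This detects abundant types that 20–50 picks miss.

2. To learn what grows, plate another portion, pick any isolates you need, then harvest and deep-sequence all the growth. This sweep finds more types than picks and matches direct reads better. Its proportions sometimes differ substantially, so estimate abundance in the sample from direct reads.

3. One workable protocol is to bead-beat the sample, dilute the DNA 1:10 against inhibitors and amplify in triplicate with a high-fidelity polymerase. Remove chimeras, sequences with stop codons and variants with ten or fewer reads overall, then compare at equal depth.

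4. Before relying on picks, compare them with direct and sweep sequencing on about five of your own samples. Random picking of n colonies misses a type of frequency p with probability (1 − p)^n, about 0.1% for 30 picks and a type at 20%. If abundant types are missed more often than this allows, do not use picks to judge composition.

5. If you have only identical picks, report that one type was detected among n colonies. Claim neither dominance in the sample nor single-type colonisation.

Picks miss abundant types in mixed faecal samples as well as caecal ones, in both broilers and breeders. They do recover the dominant type when it makes up about 90% or more, as is usual in broiler faeces, although they can still miss types at around 10%. For other organisms, strain combinations, media or plating methods, the size of the problem is uncertain, so run the comparison in step 4. Use picks when you need an isolate, or to name the dominant type where they are known to agree with sequencing. Otherwise, sequence the sample directly, and add a sweep to learn what grows.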